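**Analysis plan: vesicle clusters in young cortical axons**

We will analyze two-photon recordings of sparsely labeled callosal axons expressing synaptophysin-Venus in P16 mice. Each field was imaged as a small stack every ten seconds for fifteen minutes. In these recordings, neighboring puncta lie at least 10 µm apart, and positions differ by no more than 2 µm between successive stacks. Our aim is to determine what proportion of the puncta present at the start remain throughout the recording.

Nearest-neighbor matching identifies puncta by position, and it records a false loss and gain whenever one travels beyond the search radius between images. That undermines daily imaging of developing axons. Our stacks are ten seconds apart, however, and the steps are much shorter than the spacing, so ordinary matching is appropriate.

We will register the stacks, link puncta in 3D within 3 µm, and inspect broken tracks by eye. After excluding puncta that leave the field, we will report 100 × continuously tracked puncta/initial puncta for each mouse as fifteen-minute persistence.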